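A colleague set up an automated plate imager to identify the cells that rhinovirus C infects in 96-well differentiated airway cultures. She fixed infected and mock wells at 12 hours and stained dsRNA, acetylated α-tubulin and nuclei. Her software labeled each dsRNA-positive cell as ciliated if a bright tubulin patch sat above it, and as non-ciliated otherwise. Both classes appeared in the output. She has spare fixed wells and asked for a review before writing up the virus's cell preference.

Stain the spare wells for FOXJ1, and let that marker decide identity. Within 12 hours of this infection, acetylated tubulin can disperse from the apex while FOXJ1 stays roughly stable, so her software probably files damaged ciliated cells as non-ciliated. Sharper images will not restore the tufts. A normal tubulin blot is no reassurance, because the total barely changes, and CDHR3 is a poor substitute because it declines.

1. Combine anti-dsRNA J2 (IgG2a, 1:1000) with anti-FOXJ1 2A5 (IgG1, 1:200). Both are mouse antibodies, so use isotype-specific secondaries. Add directly conjugated anti-acetylated tubulin last, and include a nuclear stain.
2. Set the FOXJ1 threshold by comparing tufted and untufted cells in each donor's mock wells.
3. Acquire confocal stacks through the full depth at steps of 1 µm or less. Match each dsRNA signal to its nucleus in orthogonal views. Most signals are perinuclear, but expect roughly a fifth to form a peripheral ring with the nucleus displaced apically.
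4. Call every FOXJ1-positive cell ciliated. Separately record its tubulin as apical, dispersed or absent.
5. Call cells with neither FOXJ1 nor a tuft non-ciliated. Count clearly tufted FOXJ1-negative cells as ciliated, but flag them. List untraceable cells apart.
6. For each donor, divide ciliated infected cells by all scorable infected cells. Repeat with tufts alone, and subtract to see what the original rule missed.

The evidence rests on one genotype and few donors, mainly at 12 hours, and results elsewhere are mixed, so she should test this on her own plate. Immature cells also express FOXJ1, so she should compare the share of FOXJ1-positive cells without tufts among infected cells, uninfected neighbors and mocks. An excess in infected cells, especially with dispersed tubulin, favors damage. Many tufted infected cells lacking FOXJ1 would cast doubt on its stability. Neither count includes shed cells, and lost staining does not prove that cilia fell off.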